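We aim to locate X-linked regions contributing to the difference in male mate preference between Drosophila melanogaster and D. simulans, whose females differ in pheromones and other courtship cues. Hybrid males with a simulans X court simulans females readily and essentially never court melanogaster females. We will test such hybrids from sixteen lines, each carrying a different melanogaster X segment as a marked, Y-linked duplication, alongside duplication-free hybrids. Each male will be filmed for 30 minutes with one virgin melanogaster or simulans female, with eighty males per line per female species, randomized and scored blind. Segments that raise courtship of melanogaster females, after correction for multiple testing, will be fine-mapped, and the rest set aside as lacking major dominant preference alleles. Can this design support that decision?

The selection rule registers whether one added segment makes a male court a female he would otherwise reject. The decision requires both that an increase points to a relevant region and that no increase excludes a major dominant allele.

An increase could reflect general eagerness to court, the marker or extra gene dosage. The simulans-female trials help expose general eagerness, and comparison across lines should expose a shared marker effect. Dosage remains possible, but a positive segment would still be a reasonable candidate for fine-mapping.

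A negative result is harder to read. Each male retains his simulans X, so recessive melanogaster alleles are hidden, but the conclusion is already restricted to dominant ones. Eighty males per group is also enough to detect a substantial rise from nearly zero. The remaining question is whether a major dominant allele must produce such a rise.

It need not, because melanogaster females differ in several cues, and more than one may be sufficient to prevent courtship. A segment could abolish aversion to one pheromone while another cue still stops the male. Likewise, it could greatly weaken total inhibition yet leave him below the threshold for courting. Since the baseline is essentially zero, the assay cannot show how far below that threshold he lies. Two major alleles on separate segments could thus both score as nothing, and more males would not reveal them.

The simulans-female trials offer only a partial remedy. They could reveal lost attraction to simulans cues, but not lost aversion to a cue those females lack. Detecting that requires a female that presents one barrier at a time and draws intermediate courtship, so that a shift in either direction is visible.

The design can therefore nominate segments, but it cannot support setting the rest aside as lacking major dominant alleles. The screen should be run with one added target, simulans females perfumed with the melanogaster pheromone 7,11-heptacosadiene at a dose that only partly suppresses courtship by duplication-free hybrids. Segments that shift preference in either assay should be fine-mapped. The remainder should be recorded only as insufficient alone to elicit courtship of melanogaster females, with their effects on responses to other cues unresolved.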